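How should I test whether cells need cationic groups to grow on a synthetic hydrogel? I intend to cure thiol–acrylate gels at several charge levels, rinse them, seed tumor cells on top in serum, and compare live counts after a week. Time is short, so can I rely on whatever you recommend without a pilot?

Compare rinsed gels with gels dialyzed in water for several days and then soaked for an hour in 70% ethanol, at every charge level including zero. Wash, equilibrate and seed them together. Rinsing alone makes charge seem required, whereas treated neutral gels gain roughly tenfold in live cells by a week and match highly charged ones.

You can rely on that, though its cause is unknown, for one glioblastoma line in 10% serum on one PEG diacrylate gel family. Other systems, shorter times and either step alone are unproven. Build both groups into your main experiment.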